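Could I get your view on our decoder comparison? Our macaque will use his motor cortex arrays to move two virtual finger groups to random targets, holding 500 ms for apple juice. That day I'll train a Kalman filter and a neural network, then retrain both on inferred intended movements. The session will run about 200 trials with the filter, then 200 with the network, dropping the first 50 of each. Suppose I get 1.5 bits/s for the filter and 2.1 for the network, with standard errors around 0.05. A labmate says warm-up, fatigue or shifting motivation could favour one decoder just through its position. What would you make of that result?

Throughput responds to target difficulty and acquisition time, so the monkey's effort enters it alongside decoder quality. With comparable targets, going from 1.5 to 2.1 bits/s means acquiring them in about 30% less time. If the decoders were really equal, position alone would have to produce that improvement between adjacent blocks lasting roughly ten minutes each.

Warm-up points in the right direction, but he will already have worked through the training and retraining runs, and you discard the first 50 trials with each decoder. Little should remain in a practised animal. Fatigue and filling up on juice usually slow him later in a session, which would penalise the network and make your gap an underestimate. A lapse in motivation confined to the filter block is possible, but it would need to be substantial, and should show up as pauses, failures or a tail of very slow trials.

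Your trial sequence will help you tell these apart. Equal decoders plus warm-up would give a climb through the filter block that continues across the switch. A better decoder would give two fairly level stretches with a step between them, and faster movement even on ordinary, engaged trials.

I would read your result as a real network advantage of about 40% in that session, or 0.6 bits/s with a standard error near 0.07. Order could shift the size somewhat, but is unlikely to have created it. A short return to the filter would answer your labmate directly, and I would expect throughput to fall back to around 1.5.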